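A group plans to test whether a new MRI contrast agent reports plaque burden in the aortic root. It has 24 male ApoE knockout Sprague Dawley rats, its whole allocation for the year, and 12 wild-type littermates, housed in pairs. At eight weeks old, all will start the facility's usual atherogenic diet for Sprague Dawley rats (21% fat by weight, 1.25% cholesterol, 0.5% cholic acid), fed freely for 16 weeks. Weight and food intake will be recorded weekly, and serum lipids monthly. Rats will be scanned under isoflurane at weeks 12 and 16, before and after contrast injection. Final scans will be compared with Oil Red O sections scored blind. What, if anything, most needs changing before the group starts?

Much of this design is sensible. Littermates control for background, scans before and after injection isolate enhancement, and blind histology provides an independent comparison. Pair housing blurs individual food intake, but that is not the endpoint. Root motion should be manageable with ordinary gating, and two isoflurane sessions are a modest burden for healthy rats.

Since rats resist atherosclerosis, the tempting answer is to keep the strong diet and proceed. If the year then ended without usable data, why would that be? Small plaques are one possibility, although they would still leave animals to feed for longer. The unrecoverable failure would be knockouts becoming ill or dying before their scans.

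The diet gives real grounds for that worry. It is usual for ordinary Sprague Dawley rats, which clear cholesterol so well that heavy loading is needed. Cholic acid increases cholesterol absorption and suppresses its conversion into bile acids. Knockouts also clear remnant lipoproteins poorly, so the same food could produce extreme hyperlipidemia, liver injury and deaths well within 16 weeks, though results on knockout survival with such diets differ between labs. Tolerance in the facility's normal rats says little about this genotype.

Would the monitoring catch it? Weekly weights and monthly lipids might reveal trouble, but all 24 knockouts would by then have had the same exposure, with no replacements available. Simply choosing a milder diet for everyone would gamble the allocation on getting enough plaque instead.

What most needs changing is committing every knockout at once to a diet unproven in them. I would start four on a cholate-free version for the full 16 weeks, keeping the rest on chow and accepting their later starting age. Release the main cohort only if those four stay well, including on liver chemistry, and their root sections show plaques large enough to image. I am fairly confident that this delay is justified, although serious toxicity from the original diet remains a reasoned risk.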